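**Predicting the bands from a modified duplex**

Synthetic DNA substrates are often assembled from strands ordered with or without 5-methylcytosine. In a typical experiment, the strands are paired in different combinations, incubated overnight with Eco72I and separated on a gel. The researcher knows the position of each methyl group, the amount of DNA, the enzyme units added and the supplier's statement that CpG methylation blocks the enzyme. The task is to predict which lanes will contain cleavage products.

A quick prediction that every methylated duplex survives will miss substantial cutting. At 1.8 units per pmol for 16 hours at 37 °C, Eco72I cleaves unmethylated DNA completely and very roughly half of DNA methylated on either single strand. Only methylation of both strands gives nearly complete protection. Neither a methyl group beside the cleaved bond nor a modest calculated enzyme excess guarantees resistance.

A reliable prediction requires four controls for each flanking context: unmethylated, top-methylated, bottom-methylated and fully methylated. Establish conditions that cut all of the first and spare the last, then measure the fraction h cut in the other two. Denaturing gels count nicks, so use a native gel to assess double-strand breaks.

For a single-site sample with unmethylated fraction N and hemimethylated fraction H, predict a cut fraction of C = N + hH. A half-cut lane can thus represent uniform hemimethylation or a mixture of unmethylated and fully methylated molecules.

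The value of one half rests on sparse evidence and is not a rate ratio. Measure it again whenever the dose, time, substrate or enzyme changes.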